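Yeast grown on ethanol strongly expresses genes placed behind its ADH2 promoter. Yet yeast that exhausts the glucose in minimal medium and turns to its own ethanol expresses them weakly, possibly because protein synthesis is by then limited. The general point is that performance depends on the route into a condition.

**Exercise**

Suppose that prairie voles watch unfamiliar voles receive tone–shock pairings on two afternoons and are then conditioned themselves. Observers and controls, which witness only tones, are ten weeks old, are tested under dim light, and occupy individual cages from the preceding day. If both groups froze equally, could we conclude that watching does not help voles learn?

**Solution**

Every animal undergoes a change of circumstances just before testing. Such changes can leave a lasting state, so a weak response may describe the preparation more than the organism.

Here the night alone corresponds to running out of glucose, and freezing to gene expression. A real ability could be dismissed, just as a strong promoter could. Treating the controls alike does not restore a diminished effect.

The conclusion would therefore apply only to isolated voles. In C57BL/6J mice, isolation from 24 hours before observation weakens later fear acquisition, by an unknown mechanism. For voles this is a suspicion. Repeat with animals kept among familiar cagemates before and between sessions, apart only for procedures. Include isolated animals alongside, with tone-only controls for both, and test whether the benefit of watching depends on housing.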